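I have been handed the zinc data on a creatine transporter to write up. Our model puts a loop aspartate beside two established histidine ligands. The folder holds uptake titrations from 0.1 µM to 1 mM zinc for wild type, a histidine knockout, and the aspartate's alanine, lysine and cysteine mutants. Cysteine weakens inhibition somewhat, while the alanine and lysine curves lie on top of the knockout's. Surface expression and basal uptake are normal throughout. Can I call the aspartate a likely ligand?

The alanine curve is the one to read first, and it has lost high-affinity inhibition just as the knockout has. Since the protein reaches the surface and transports normally, I can interpret that loss.

I would worry if alanine had behaved like wild type and the claim rested on modest lysine or cysteine shifts. Lysine can act from a distance and cysteine can make a new contact, so I would then question the model, mutate other candidates and look for a structure. Here, simply removing the side chain removes the response, so the usual reading holds.

I'll compare a one-component fit with v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2), where v/v0 is relative uptake, K1 and K2 are the high- and low-affinity IC50 values, and f is the high-affinity fraction. Labs have had mixed results with such mutants, so I'll check that the match to the knockout holds across replicates.

Then I'll write that the aspartate is required for high-affinity inhibition and is a likely ligand.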